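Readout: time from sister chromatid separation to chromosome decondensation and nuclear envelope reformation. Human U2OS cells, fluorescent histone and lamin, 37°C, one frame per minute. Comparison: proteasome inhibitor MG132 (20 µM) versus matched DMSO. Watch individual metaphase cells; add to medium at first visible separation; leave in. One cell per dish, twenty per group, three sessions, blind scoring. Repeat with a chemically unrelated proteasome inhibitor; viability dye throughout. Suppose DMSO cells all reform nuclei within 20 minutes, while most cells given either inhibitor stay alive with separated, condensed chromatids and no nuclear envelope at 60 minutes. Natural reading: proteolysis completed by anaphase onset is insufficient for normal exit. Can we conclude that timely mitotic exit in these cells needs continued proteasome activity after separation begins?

The claim concerns proteasome activity after separation begins, so the first issue is when inhibition takes effect. Each cell receives drug only once separation is visible, by which time the checkpoint has been satisfied and enough securin destroyed to release separase. Frame spacing and drug entry can only delay inhibition. That delay allows extra proteolysis and would weaken the effect rather than create it. The persistently separated chromatids also exclude an ordinary metaphase arrest.

The next issue is whether something else could stop exit. Solvent, addition and imaging are shared with the DMSO cells, which all finish within 20 minutes. MG132 can inhibit other proteases, but the same result with a chemically unrelated inhibitor makes an off-target explanation unlikely. The viability dye argues against death masquerading as arrest. Separate dishes, three sessions and blind scoring address shared-dish effects and observer bias.

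The readout could mislead if exit occurred unseen. However, the histone and lamin signals report two distinct events, and both fail. A difference between 20 minutes and more than 60 is also far beyond the one-minute resolution.

Finally, undegraded substrates must go somewhere. Remaining cyclin B could persist and sustain Cdk1 activity, or accumulating conjugates could tie up free ubiquitin and impair other steps. These routes differ in mechanism, but both follow from losing proteasome activity after separation starts. They would matter to a claim about a particular substrate, which is not being made. Likewise, stopping at 60 minutes cannot distinguish permanent arrest from long delay, but either is a failure of timely exit.

The supposed result would therefore support the conclusion that timely mitotic exit in these U2OS cells requires continued proteasome activity after chromatid separation begins. The experiment should go ahead as planned.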